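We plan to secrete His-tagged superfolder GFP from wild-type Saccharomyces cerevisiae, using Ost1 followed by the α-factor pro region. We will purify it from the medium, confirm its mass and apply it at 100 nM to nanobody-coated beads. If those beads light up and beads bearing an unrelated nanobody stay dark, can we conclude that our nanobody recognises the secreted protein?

Best answer: Your leader doubles up on help, and surplus help sometimes has a price. The pro region mostly assists this GFP's entry into the endoplasmic reticulum, which cotranslational Ost1 manages unaided. In your host, the hybrid can lose more through Vps10 and secrete less than a direct Ost1 fusion. Evidence across labs is mixed, so check that if you ever need to maximise yield.

To mislead you, though, the loss would have to affect the quantity being compared. You are setting the concentration after purification, so molecules lost to the vacuole never enter the assay, and both sets of beads receive the same verified protein.

So yes, that result would demonstrate recognition. Keep your construct, wash both sets of beads alike, and image them at the same exposure.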